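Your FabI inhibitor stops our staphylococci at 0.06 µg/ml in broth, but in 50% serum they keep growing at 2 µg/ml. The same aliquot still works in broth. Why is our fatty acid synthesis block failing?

My best bet is serum protein binding. Many FabI inhibitors are hydrophobic and bind albumin heavily, and at 97% bound, your 2 µg/ml would leave only about 0.06 µg/ml free. The other serious possibility is bypass, because staphylococci can incorporate serum fatty acids into their phospholipids. S. aureus normally still needs its own branched-chain fatty acids, but in serum it can adapt and resume growth after a lag of several hours. Both effects can operate together.

To separate them, run MICs up to 64 µg/ml, solubility permitting, in plain broth, 50% serum, broth with 20 mg/ml fatty-acid-free albumin, and the same albumin loaded with about 0.5 mM of mixed palmitic and oleic acids. Use an inoculum of 500,000 CFU/ml, include drug-free controls, and follow growth for 24 hours. Confirm with viable counts, because staphylococci clump in serum and make turbidity misleading.

If albumin alone reproduces the shift and a higher dose restores lasting inhibition, binding is the answer. Measure the free fraction by equilibrium dialysis and dose on that basis, or choose a less highly bound inhibitor. Delipidated serum is a useful extra check, since other serum proteins can also bind the drug.

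If fatty acids provide the rescue, especially with delayed growth even at high doses, it is bypass, and more drug is unlikely to help. Use delipidated serum when you need a clean block, or confirm with a fakA mutant, which cannot incorporate external fatty acids. Streak out the survivors and repeat their broth MIC too. An unchanged value fits binding or reversible adaptation, whereas a raised one warrants sequencing fabI, fabD and the acc genes.

If neither explanation fits, preincubate the compound in serum and measure what remains by LC-MS to check for degradation. For direct proof of a block, measure labelled acetate incorporation into lipids, which stays suppressed during bypass but continues if the drug is bound or destroyed.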